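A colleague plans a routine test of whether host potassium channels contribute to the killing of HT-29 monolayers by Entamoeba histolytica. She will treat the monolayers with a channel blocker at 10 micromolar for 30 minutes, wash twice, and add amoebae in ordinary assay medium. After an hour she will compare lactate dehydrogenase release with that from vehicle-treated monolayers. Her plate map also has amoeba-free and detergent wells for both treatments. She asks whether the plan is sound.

The plan is sound. Controls become troublesome in this assay when potassium is raised by adding tens of millimolar salt. The matching sodium or choline chloride can then block most of the killing too, and if it does, the salts must be titrated to judge selectivity. Her treatment is a micromolar compound that is washed away before challenge. It adds negligible salt, and the amoebae meet the same medium in both arms, so the usual drug controls are enough.

She can proceed as follows.

1. Seed equal numbers of cells, with replicate wells for blocker and vehicle. Keep the solvent concentration identical in the two arms.
2. Treat for 30 minutes and wash every well twice in the same way. Washing limits exposure of the amoebae to the drug, which is what lets this experiment address the host. Check that the monolayers remain attached.
3. Add the same number of amoebae to each challenge well, and medium alone to the background wells.
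4. Lyse the maximum-release wells with detergent, and collect all supernatants at 60 minutes.
5. Inspect the controls. Raised release with blocker alone points to toxicity, while a lower detergent signal points to cell loss or interference with the readout.
6. Calculate percent killing for each arm as 100 × (challenged − background) / (detergent − background), using that arm's own controls.
7. Repeat on separate days, and report the difference between blocker and vehicle with its confidence interval.

Less killing after pretreatment, with clean controls, would support a contribution from host channels, subject to the blocker's specificity. Unchanged killing would be less informative, because a reversible blocker can wash off. Silencing the candidate channel would be a useful follow-up in either case.

She should run the plate as drawn, with vehicle as the comparator.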